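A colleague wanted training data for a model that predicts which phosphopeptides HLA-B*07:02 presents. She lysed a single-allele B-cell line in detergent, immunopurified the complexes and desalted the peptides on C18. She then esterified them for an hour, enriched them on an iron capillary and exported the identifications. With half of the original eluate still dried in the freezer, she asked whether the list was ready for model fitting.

It is not ready, because the model could learn her preparation's biases. Hydrophilic ligands may escape C18, and the detergents and polymers it carries forward can suppress others. The missing peptides would then look unpresented.

She should reprocess the reserve by hydrophilic interaction chromatography. First, to keep DNA from obstructing the capillary, she should incubate it with 5 U Benzonase in 100 µL of 20 mM Tris (pH 8) and 2 mM MgCl₂ for one hour at 37 °C, then dry it.

Next, she should add 10 µL of 200 mM ammonium formate (pH 3) followed by 90 µL acetonitrile, and load an equilibrated polyhydroxyethyl aspartamide tip. After washing in matching solvent, two 100 µL portions of 50% acetonitrile/0.2% acetic acid recover the peptides.

Her hour of esterification also invites side products. Thoroughly dried peptides need just two 15-minute treatments with 80 µL anhydrous 3 M methanolic HCl, in a hood, before Fe-NTA enrichment.

How much she will gain is uncertain. Running equal aliquots through each cleanup, with everything else matched, would show whether polar ligands went missing.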